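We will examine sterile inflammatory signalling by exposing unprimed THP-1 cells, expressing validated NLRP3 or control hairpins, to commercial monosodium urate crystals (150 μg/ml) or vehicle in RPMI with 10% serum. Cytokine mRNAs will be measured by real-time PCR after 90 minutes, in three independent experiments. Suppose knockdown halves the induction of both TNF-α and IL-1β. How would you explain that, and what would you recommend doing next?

NLRP3 is best known for activating caspase-1, which processes pro-IL-1β protein. Here the readout is mRNA, and TNF-α needs no caspase-1 processing. A fall in both transcripts therefore places NLRP3 upstream of a shared transcriptional signal, most plausibly NF-κB.

Could LPS on the crystals account for this? It would induce both genes within 90 minutes, but it does so through TLR4 without needing NLRP3. Both cell lines receive the same crystals, so direct LPS signalling would add to both responses and tend to shrink the proportional effect of knockdown. It could contribute to the remaining induction, but it is a poor explanation for the half that is lost.

Two routes could connect NLRP3 to transcription. The inflammasome might release a little IL-1β, which then acts through the IL-1 receptor to induce both genes. Alternatively, NLRP3 might promote NF-κB activation, perhaps through ASC, without requiring cytokine release. Unprimed THP-1 cells contain little pro-IL-1β, and 90 minutes leaves limited time to make it, process it and drive a second round of transcription. That favours the second route, although it does not exclude rapid feedback. The residual response could reflect incomplete knockdown or NLRP3-independent crystal signalling, for example through Syk.

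To separate these routes, repeat the stimulation with IL-1 receptor antagonist and, separately, a caspase-1 inhibitor, confirming that each blocks its target. Measure both mRNAs and p65 nuclear translocation at about 30, 60 and 90 minutes. Include ASC knockdown to position the adaptor in the pathway. If IL-1 blockade reproduces the NLRP3 knockdown effect, feedback explains it. If the difference survives both inhibitors, it points to signalling independent of IL-1 and caspase-1 activity.

The best reading is that NLRP3 contributes to early cytokine gene induction by urate crystals, probably through NF-κB, and the IL-1 and caspase-1 blockade experiment should come next.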